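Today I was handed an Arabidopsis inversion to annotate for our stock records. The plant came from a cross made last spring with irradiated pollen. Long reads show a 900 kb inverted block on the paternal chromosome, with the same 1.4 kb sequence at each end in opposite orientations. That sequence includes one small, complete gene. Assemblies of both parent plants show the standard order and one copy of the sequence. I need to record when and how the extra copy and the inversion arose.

My first reading is that repair of staggered breaks produced both at once. Is there any room for a different history?

The alternative matters when a gene has had time to duplicate in tandem before an inversion breaks between the copies. One copy then ends up flipped at the far breakpoint, and the duplication can be millions of years older than the rearrangement. If I were comparing species, a complete gene at each end would make me suspicious, and a single-copy outgroup would not reassure me. I would date the inversion from its carriers and treat copy divergence as a rough maximum.

But my single-copy reference is the actual pollen parent. I have the chromosome from which this one descended, one generation earlier, and it contains no tandem pair to split. The pedigree already supplies the date, so a species tree or molecular clock would add nothing.

I'll take the junction coordinates from the alignment to that parent and enter the usual interpretation: "The inversion and its 1.4 kb flanking duplication arose in last spring's cross, consistent with a single repair event at staggered breaks."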